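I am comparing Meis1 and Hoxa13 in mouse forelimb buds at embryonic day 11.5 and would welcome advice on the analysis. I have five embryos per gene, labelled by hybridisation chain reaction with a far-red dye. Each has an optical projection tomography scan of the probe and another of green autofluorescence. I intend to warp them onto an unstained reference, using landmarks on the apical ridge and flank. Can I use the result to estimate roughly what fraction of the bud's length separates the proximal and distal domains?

Registration of these scans depends on autofluorescence, which dark chromogenic precipitate can block. When heavy NBT/BCIP hides a thin landmark tissue such as the ridge, its signal maps into the underlying mesenchyme and overlaps domains there artificially. Your label is a fluorescent dye, so there is no dark deposit to obscure the landmarks. You are also measuring broad territories. Go ahead with your plan.

Mark corresponding points on the ridge, at the flank junction and at proportional distances along the axes. Fit a thin-plate spline from each green scan to the stage-matched reference, inspect the fit, and pass the far-red channel through the same transformation. Take the median of the five embryos at each voxel for each gene.

Next, draw a line from the flank to the distal tip. Measure the distance along it between the end of Meis1 and the start of Hoxa13, and divide by the full length. State how you defined the edges, because both patterns fade gradually. You can read a broad interval between them at face value.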